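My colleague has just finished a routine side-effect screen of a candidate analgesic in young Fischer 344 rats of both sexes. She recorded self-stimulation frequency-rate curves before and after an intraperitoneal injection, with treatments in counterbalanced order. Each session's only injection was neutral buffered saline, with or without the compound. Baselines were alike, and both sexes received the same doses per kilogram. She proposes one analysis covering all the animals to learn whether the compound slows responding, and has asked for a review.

Male and female rats with indistinguishable self-stimulation baselines can differ about threefold in the lactic acid concentration needed to depress responding. In Fischer 344 rats, expect 1.8% in females to reduce maximal rate roughly as much as 5.4% in males. A female given 5.4% once may almost cease responding and still be impaired a fortnight later. When acid provides the challenge against which an analgesic is judged, each sex therefore needs a concentration chosen for a matched, partial, recoverable effect.

Here, however, the rats received only neutral saline and the compound. There is no acid challenge to equalize. Any sex difference in response to the compound is part of what she wants to measure, and adjusting doses until the effects matched would erase it. Her common doses and joint analysis are right, and she should proceed as follows.

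1. Fit a sigmoid to each curve to obtain the maximal rate, Rmax, and the frequency supporting half of it, EF50.
2. Verify that both stayed within 15% of their means across five baseline sessions, so that drift is not mistaken for a drug effect.
3. Compare each test day's preinjection values with the original baseline as an ordinary check for carryover.
4. Calculate Rmax before minus Rmax after, and log EF50 after minus log EF50 before. Positive values mean depressed responding.
5. Model each measure with dose, sex and their interaction, treating dose as repeated within rat. Identical dosing makes this comparison interpretable.
6. Report each dose's difference from saline with a confidence interval, showing the values for both sexes.

The screen needs no redesign. If she later tests the compound against acid, she should first check ascending concentrations in each sex, sparing females 5.4%. Reports of the sex difference are inconsistent across laboratories, and the prolonged impairment rests on little evidence.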